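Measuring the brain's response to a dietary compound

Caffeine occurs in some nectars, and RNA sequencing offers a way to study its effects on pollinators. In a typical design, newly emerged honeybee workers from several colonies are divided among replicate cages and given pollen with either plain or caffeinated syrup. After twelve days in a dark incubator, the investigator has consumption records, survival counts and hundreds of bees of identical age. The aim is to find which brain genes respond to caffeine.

Workers of one age mature at different rates. By day 8, even in darkness, some are forager-like while others remain nurse-like, and the mixture varies among cages. This state can involve roughly ten times as many brain genes as a subtle treatment such as gut colonization. A chance surplus of forager-like bees could therefore pass for a caffeine response.

Classify bees before choosing brains. Randomly collect extra workers, weigh bodies and guts, and score hypopharyngeal glands blind. Extract each unwashed, gutted abdomen in hexane for ten minutes and measure cuticular hydrocarbons by gas chromatography–mass spectrometry. Cluster their relative abundances alongside those of nurses and pollen foragers from the source hives. The forager-like cluster should average lower weights and smaller glands.

Balance states across diets, then fit expression ~ treatment + state + batch, with cage nested in colony as random effects. If caffeine itself shifts state, balancing removes part of its effect, so select randomly and report adjusted and unadjusted results. The benefit of adjustment is inferred rather than tested, and comparing both fits shows how much it matters in your data.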